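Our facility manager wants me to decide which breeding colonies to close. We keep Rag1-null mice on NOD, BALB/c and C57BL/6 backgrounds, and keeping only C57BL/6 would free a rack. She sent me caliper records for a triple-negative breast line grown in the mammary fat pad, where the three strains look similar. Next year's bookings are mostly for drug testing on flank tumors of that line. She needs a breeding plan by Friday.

I cannot close colonies on these records. Similar fat pad growth can conceal flank differences, and C57BL/6 could prove our poorest flank host. NOD is the best provisional choice, though the evidence is narrow. I will keep all three while we randomize each strain to both sites, matching sex, age, cell preparation and dose. I will model log volume against strain, site, time and their interactions, with mouse as a random effect, and test strain by site. Each site's strain ratios and confidence intervals will decide what we breed for work there.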